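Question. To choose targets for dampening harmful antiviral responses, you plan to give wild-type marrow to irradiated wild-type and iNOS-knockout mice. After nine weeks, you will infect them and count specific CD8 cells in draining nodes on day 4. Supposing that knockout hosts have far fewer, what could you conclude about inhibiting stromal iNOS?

Model answer. One manipulation is being used to explain an outcome with several prerequisites. If it disables two, the intended one gets all the blame. For example, ATG2A mutants meant to stop lipid transfer between membranes can also hold those membranes together poorly, exaggerating the evidence that transfer matters.

Here, cells must be recruited before they divide. Poor recruitment would make iNOS seem to support proliferation, recommending an inhibitor that might actually strengthen the response.

On limited evidence, irradiated iNOS-deficient hosts can indeed fail to trap lymphocytes, although intact knockouts trap normally and have more specific cells. Nothing follows about inhibition until each chimera's node cellularity is compared with its own uninfected controls, alongside unirradiated mice of both genotypes. If knockout hosts' nodes fail to swell, the stromal role remains unresolved.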